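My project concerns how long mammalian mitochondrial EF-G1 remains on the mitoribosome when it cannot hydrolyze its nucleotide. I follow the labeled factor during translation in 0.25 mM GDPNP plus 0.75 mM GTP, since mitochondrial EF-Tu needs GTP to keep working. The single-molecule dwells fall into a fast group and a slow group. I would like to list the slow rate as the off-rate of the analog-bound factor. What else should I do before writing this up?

First test whether that rate depends on your mixture. Bacterial EF-G seems to stay bound while replacing GDPNP with GTP, which permits release, so more analog lengthens stalls severalfold. That mechanism is inferred, and your factor may differ.

Run GDPNP:GTP at 1:8, 1:3 and 2:1, plus GTP alone, always totaling 1 mM. Fit two exponentials independently at each ratio, censoring truncated events and subtracting the bleaching rate. If slow events only become commoner, your off-rate interpretation fits. If they also lengthen, with unbroken fluorescence, exchange is supported, and you should report ratio-specific lifetimes.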